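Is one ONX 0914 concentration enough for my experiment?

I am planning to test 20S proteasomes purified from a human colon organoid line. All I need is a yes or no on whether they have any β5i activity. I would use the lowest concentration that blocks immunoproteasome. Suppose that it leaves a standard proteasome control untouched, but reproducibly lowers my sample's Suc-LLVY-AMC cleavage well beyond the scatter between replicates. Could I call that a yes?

Yes, you could. A clear loss of activity at a dose that spares standard β5 shows that active β5i is present.

The choice of dose gets harder when people want to divide the total into β5i and standard shares. Purified human β1–β2–β5i intermediates need more ONX 0914 for complete inhibition than immunoproteasomes do. A minimal dose can leave part of their activity running, and that part then gets counted as standard.

You are only asking about presence, though. Any activity that escapes would make your drop smaller, and could not create a drop where there was no β5i. Your answer is the same whichever subunit produces the surviving signal. Adding more inhibitor gains you nothing here and risks hitting standard β5.

Run vehicle and treated replicates of the sample and the standard control together, with matched solvent and pre-incubation. Subtract the substrate blank and compare initial rates. If you see the pattern you describe, stay with your concentration and report that the preparation contains β5i activity.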